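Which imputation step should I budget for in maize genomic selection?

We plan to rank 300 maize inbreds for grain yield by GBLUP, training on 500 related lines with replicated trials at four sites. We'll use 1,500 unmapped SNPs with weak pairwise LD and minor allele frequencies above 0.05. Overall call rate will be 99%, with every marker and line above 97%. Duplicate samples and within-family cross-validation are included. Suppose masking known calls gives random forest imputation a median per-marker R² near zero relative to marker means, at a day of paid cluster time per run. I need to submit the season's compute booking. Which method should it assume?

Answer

Start with how much data the choice touches. Across 800 lines and 1,500 SNPs you have 1.2 million calls, of which about 12,000 will be missing. That averages 15 per line, with fewer than 45 in the worst case. GBLUP sums over all markers to estimate relationships, so filling those gaps with marker means shrinks each relationship only slightly.

Could the poor random forest result be a tuning failure? Related inbreds do share long haplotypes, so you might have expected some gain. But the forest predicts each marker from the others, and weak LD gives it little to work with. Even a better tuned model could recover only part of that missing 1%. Haplotype methods would need marker order, which you lack, and building a map just for this would not repay the effort.

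The masked calls may also differ from the truly missing ones. Masking samples genotypes that were successfully called, whereas real failures in maize can reflect presence/absence variation or a diverged probe site, often concentrated in certain families. Means would misrepresent those calls. With every marker and line above 97%, however, there is too little of this to distort the relationship matrix much, and a forest trained on successful calls would share the blind spot.

Finally, consider whether candidates could be treated differently from training lines, say through poorer genotyping. Lines with more gaps get pulled toward the population average, but your call rate floor keeps that difference to a few percent at most. It might swap near ties at the selection cutoff, which is minor beside the uncertainty in yield from four sites. Your duplicates and within-family cross-validation already address genotype quality and useful predictive accuracy.

Book for marker-mean imputation followed by GBLUP as planned, with no cluster days for random forest. The imputation will take seconds on a laptop, and I am very confident that the costlier method would not materially improve your selections.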